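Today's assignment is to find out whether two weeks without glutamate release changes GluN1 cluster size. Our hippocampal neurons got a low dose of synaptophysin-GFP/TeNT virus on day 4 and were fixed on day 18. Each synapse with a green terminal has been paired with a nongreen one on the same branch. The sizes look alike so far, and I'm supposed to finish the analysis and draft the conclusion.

I can't assume those nongreen partners were releasing. TeNT works catalytically, so expression too weak to show GFP can still destroy VAMP2. Silent partners would pull the difference toward zero, and neither dropping dim terminals nor adding pairs would cure that. For now, my conclusion is "inconclusive."

I'll sparsely infect sister coverslips on one day with either TeNT or reporter-only virus, then compare GFP-positive synapses between them, on unlabeled cells. Coverslip will be my unit and preparation my block. How often unseen silencing occurs is poorly established, so I'll also stain for intact VAMP2.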